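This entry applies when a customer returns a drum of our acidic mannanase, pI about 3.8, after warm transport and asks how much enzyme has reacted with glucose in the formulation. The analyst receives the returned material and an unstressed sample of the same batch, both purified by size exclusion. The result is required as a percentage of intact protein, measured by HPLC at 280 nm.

1. Load the boronate column in 100 mM ammonium acetate alone, pH 8.6. The customary 250 mM, or added magnesium, can trap unglycated enzyme and exaggerate glycation.
2. Adjust salt to minimize unstressed binding without losing repeatability, because the starting concentration has not been widely tested.
3. Elute with 400 mM sorbitol in loading buffer and confirm that more adds no area, since incomplete elution understates glycation.
4. Check both fractions by mass spectrometry, because capture should be selective and nearly complete.
5. Record blank-corrected bound / (bound + flow-through) areas for both samples so that the background remains visible.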